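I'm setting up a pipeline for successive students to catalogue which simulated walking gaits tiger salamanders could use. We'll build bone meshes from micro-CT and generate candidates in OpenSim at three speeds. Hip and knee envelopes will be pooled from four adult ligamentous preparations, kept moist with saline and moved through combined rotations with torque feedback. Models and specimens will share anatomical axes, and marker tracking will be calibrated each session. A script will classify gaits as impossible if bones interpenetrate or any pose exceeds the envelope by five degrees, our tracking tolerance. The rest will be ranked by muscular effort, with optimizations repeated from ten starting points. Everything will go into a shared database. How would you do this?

The word "impossible" asks a lot of these measurements, so I am comparing the five-degree margin with what it must absorb. On a limb segment roughly 15 mm long, a tracking error of 0.2 mm gives about one degree, or several degrees for long-axis rotation. The margin therefore seems reasonable for tracking. Shared axes, combined rotations and saline also deal with mismatched coordinates, coupled limits and drying.

Bone collision worries me little. Salamander joints have thick cartilage that ordinary micro-CT misses, so, provided the scanned spacing is retained, bare bones should collide late and make that test permissive. Repeated optimization reasonably guards against poor local solutions.

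The envelope is harder to trust as an outer boundary. A 30-gram animal placing roughly 0.1 to 0.2 newtons on a limb, with a centimetre of leverage, generates about one or two millinewton-metres before muscle forces are counted. Its compliant joints may compress, slide and rotate differently under that load than during manipulation. Torque feedback makes the stopping point repeatable without establishing that it is the living limit. If a joint yields about 30 degrees across its compliant range, a modest loading mismatch could use up the entire margin. Removing muscle often enlarges mobility, but need not do so in every direction.

Sampling adds to this. A fifth animal has about a one-in-five chance of exceeding four others at any given limit, and one stray pose condemns a whole stride. Rejected gaits would never be ranked, so later students could inherit false exclusions unnoticed.

I would build the pipeline with two changes, being fairly sure the exclusion risk is real but unsure of its size. First, I would label envelope failures as outside the measured range, retaining their exceedance and effort scores. Second, I would run recorded strides from live tiger salamanders through the classifier and use any rejections to recalibrate the margin.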